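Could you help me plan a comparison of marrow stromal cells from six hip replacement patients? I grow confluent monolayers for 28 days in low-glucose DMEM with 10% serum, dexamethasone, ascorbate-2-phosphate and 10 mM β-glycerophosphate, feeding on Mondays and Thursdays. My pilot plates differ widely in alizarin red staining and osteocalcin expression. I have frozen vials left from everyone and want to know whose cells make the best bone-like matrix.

The usual approach is to rank stain and markers in that medium, but it gives each patient's cells a different phosphate dose. Release from β-glycerophosphate depends largely on alkaline phosphatase, which varies with donor and culture age, and free phosphate drops at every feed. Phosphate itself shifts osteocalcin, and an excess can produce heavy deposits of poor mineral.

Repeat the experiment without β-glycerophosphate. Mix 0.3 M dibasic and monobasic sodium phosphate, roughly four to one, to pH 7.4. Filter-sterilize and dilute 1:100 into your medium to add 3 mM. For RNA, include induced wells without added phosphate.

On day 28, wash and fix using Tris-buffered saline, scrape into 1 M hydrochloric acid, extract for 48 hours at 37 °C, and centrifuge. Measure calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both amounts and their molar ratio. Values well below bone's 1.63 suggest nonspecific precipitation, which stains and even infrared spectra can miss.

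The evidence is limited and results differ between labs, so assay spent medium to confirm steady phosphate for each patient.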